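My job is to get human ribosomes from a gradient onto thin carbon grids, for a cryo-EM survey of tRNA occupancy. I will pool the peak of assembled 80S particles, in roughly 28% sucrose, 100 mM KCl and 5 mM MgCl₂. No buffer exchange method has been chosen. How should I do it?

Exchange takes away the medium that has surrounded the particles during purification, and fragile assemblies may rely on that medium for protection at surfaces. Free 60S subunits can clump or lose peripheral rRNA order when deprived of sucrose, possibly at the filter or the air–water interface.

That concern applies to subunits separated from their partners, though. Mine will be joined as 80S ribosomes, with enough magnesium to keep them so, and these are reported to do well without sucrose. Leaving it in would cost contrast.

I'll remove it in the ordinary way, by repeated ultrafiltration into cold, sucrose-free HEPES buffer with DTT, holding KCl and MgCl₂ at their gradient concentrations. Then I'll apply the sample to glow-discharged carbon, blot and plunge.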